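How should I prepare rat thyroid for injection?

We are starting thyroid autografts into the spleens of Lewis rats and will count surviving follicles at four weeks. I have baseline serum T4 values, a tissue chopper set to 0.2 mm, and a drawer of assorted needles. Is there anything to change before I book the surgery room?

Best answer: Cut larger. Fine mincing can lose the whole graft, probably by tearing follicles and capillaries. Central hypoxia seems the lesser danger, since the mouse spleen restores perfusion in about two days. For mice, use pieces of about 0.7 mm through a 20G needle. Soft tissue squeezes through its roughly 0.6 mm bore, so don't trim to fit.

The evidence is thin, labs report mixed results, and rats may differ. Compare several sizes at equal total mass, including the largest you can inject safely, and choose by intact follicle counts.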